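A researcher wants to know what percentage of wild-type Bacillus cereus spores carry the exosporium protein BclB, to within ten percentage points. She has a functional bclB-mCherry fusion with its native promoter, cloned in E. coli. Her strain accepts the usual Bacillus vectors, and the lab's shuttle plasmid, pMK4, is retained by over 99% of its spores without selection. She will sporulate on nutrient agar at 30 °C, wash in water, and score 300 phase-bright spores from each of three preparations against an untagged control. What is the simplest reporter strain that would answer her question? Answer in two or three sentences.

The quantity sought is the fraction of wild-type spores bearing BclB, so the reporter must preserve the boundary between positive and negative spores. Counting is adequate. At worst, 300 spores give a 95% interval of about six percentage points either way, and three preparations will reveal batch variation. Plasmid loss below 1% is also negligible against a ten-point tolerance.

Gene dosage is on a different scale. The pMK4 plasmid is multicopy, plausibly present at ten or more copies per cell, so even the native promoter could supply several times the normal amount of protein. BclB is made in the mother cell and assembled onto the developing spore. If some mother cells normally make too little to deposit, extra copies could turn their spores positive, while competition for assembly sites or transcription factors could distort the count in other ways. A true 50% could conceivably read as 90%, and neither stable retention nor an untagged control would reveal the error. This is a risk rather than a certainty, but it bears directly on the number wanted.

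Detection at single copy is the opposing concern. However, mCherry matures within an hour or two, while sporulation on aerobic plates takes a day or more, and a structural protein present at hundreds of copies or more should be visible. The untagged spores establish the autofluorescence threshold, and the fusion is already known to function.

She should use a strain in which bclB-mCherry replaces bclB at its native chromosomal locus, as the sole copy under its own promoter, introduced with a standard temperature-sensitive exchange vector. She should confirm by PCR that the replacement is correct and the vector is gone, then score spores as planned. I am fairly confident that this is the simplest strain able to give the wild-type percentage within ten points, because the pMK4 version would need this same strain to validate it.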